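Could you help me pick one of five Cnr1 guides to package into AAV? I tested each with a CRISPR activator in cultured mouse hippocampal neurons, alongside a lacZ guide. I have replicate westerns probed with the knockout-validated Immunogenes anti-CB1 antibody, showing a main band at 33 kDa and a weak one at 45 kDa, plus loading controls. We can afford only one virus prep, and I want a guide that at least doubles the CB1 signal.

Ranking by the main band or the sum could eliminate your best guide. Activation typically lifts the weak 45 kDa band two- to fivefold while 33 kDa barely moves. Knockout validation establishes only that bands depend on Cnr1.

Rank on 45 kDa instead. Using unsaturated exposures, divide its loading-normalized intensity by its mean in the lacZ lanes, and apply your twofold cutoff to that ratio. Report 33 kDa separately. Labs differ on this pattern, so verify your winner in fresh cultures with another antibody before packaging.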